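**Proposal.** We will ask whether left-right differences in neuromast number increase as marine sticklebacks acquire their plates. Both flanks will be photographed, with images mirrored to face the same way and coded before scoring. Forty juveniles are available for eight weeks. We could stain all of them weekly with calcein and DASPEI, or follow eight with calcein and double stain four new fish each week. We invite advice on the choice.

**Review.** A scorer's preference for one side is the obvious worry, but mirroring and coding deal with that. More consequential is that the first option sends each animal through the same assay many times. If an assay grows erratic with reuse, its errors increase with age and can resemble a biological trend.

Repeated DASPEI is reported to make stickleback neuromast labelling unreliable, through an unknown cause. A neuromast missed on one flank but seen on the other scores as asymmetry, so you could find rising asymmetry in fish that remain symmetrical. Clean images in week one would not exclude this.

Choose the second option. Calcein can be repeated weekly, at 0.2% for 10 minutes, to follow plates in the eight. Give each sampled fish calcein and, one or two days later, its only DASPEI bath, at 0.025% for 15 minutes. Image both flanks, retire it, and plot asymmetry against plate count.

The warning is thinly documented and laboratories' results are mixed. Check it before attempting individual neuromast histories, by comparing restained fish with stage-matched, newly stained siblings over the full schedule.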